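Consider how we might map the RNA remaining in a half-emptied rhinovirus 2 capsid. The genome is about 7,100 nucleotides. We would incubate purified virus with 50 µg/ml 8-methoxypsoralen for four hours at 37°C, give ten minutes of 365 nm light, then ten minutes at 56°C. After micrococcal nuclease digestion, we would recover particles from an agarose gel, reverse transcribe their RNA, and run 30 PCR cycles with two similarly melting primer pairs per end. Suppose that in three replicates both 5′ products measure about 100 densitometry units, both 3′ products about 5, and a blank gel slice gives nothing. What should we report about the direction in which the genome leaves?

Micrococcal nuclease removes exposed RNA, so the end recovered from particles is the end still inside. Here the 5′ signal exceeds the 3′ signal about twentyfold, and the blank slice argues against RNA contaminating the gel.

Psoralen adducts could block reverse transcription, but a twentyfold loss requires roughly three extra blocks per template in both 3′ targets. For targets of a few hundred nucleotides, that means about one extra lesion per hundred bases, concentrated at one end. Such a bias is unlikely when both 5′ targets amplify well.

Primer differences compound, and roughly 10% less amplification per cycle would give twentyfold over 30 cycles. That is possible for one pair, but two pairs agreeing at each end make it a poor explanation. Saturation of the PCR would tend to compress the difference. RNA from crosslinked, unheated virus would confirm that both ends amplify comparably.

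The report should state that the crosslink-stalled particles retain the 5′ region and have lost the 3′ region, indicating that the genome leaves 3′ end first during heating at 56°C. The faint 3′ signal could come from a few particles that never began release, and the twentyfold ratio should be described as semiquantitative.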